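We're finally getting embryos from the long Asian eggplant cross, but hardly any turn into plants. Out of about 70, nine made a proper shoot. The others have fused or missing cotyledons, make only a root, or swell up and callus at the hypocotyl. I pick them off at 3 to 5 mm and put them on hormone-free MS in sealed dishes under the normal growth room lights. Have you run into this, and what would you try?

This is a common bottleneck in eggplant, and the likeliest cause is a shoot meristem that never formed properly. My first move would be to rescue the abnormal embryos by inducing new shoots. Trim off the root, put the rest on MS with 2 mg/L zeatin riboside and 0.1 mg/L IAA, and subculture every three weeks. Root shoots on hormone-free MS once they reach about 2 cm.

Your embryos may also be coming off too young. Leave some until they are 8 to 10 mm and greening, or give them two weeks on medium with 0.1 mg/L kinetin. Sealed dishes can add to the swelling by trapping moisture and ethylene, so switch to micropore tape or vented jars, with 2% sucrose and 8 g/L agar, and stand the embryos root down.

To tell these apart, score the next batch under a dissecting microscope at pickup, then split it between your current setup and the gentler one. If normal embryos deteriorate only in the old dishes, germination conditions are to blame. If most are already fused or lack an apex, look at induction, and try halving the auxin, especially if it is 2,4-D.

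Keep the calli, since they can often make shoots on the zeatin medium too. Count all shoots from one embryo as a single line, and check their ploidy individually.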